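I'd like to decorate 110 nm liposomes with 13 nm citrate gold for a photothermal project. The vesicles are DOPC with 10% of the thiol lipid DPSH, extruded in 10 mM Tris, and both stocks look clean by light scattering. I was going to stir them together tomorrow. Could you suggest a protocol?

Make the vesicles positive first. DPSH's phosphate leaves them negative, so in dilute buffer they repel citrate gold before Au–S bonds can form. Remake them with DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, and confirm a positive zeta potential. As a starting ratio, stir 100 µL of liposomes (3 mg/mL) into 220 µL of colloid (about 1 mM gold atoms) for two hours. Look for a Z-average roughly two gold diameters larger, with no free gold or aggregate peak. DOTAP also binds gold, so run a thiol-free control before claiming covalent attachment.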